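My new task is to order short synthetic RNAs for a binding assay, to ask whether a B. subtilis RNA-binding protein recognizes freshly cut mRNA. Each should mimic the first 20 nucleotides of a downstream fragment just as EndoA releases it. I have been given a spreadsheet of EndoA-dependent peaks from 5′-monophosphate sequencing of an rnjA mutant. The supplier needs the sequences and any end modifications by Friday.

Monophosphate libraries from this mutant show EndoA products after trimming. The enzyme leaves an unligatable hydroxyl, and an unidentified activity then removes two nucleotides, exposing a phosphate. Copying the spreadsheet would give me mimics with missing bases and the wrong chemistry.

I will start each RNA two nucleotides upstream of its cluster's first peak and order it with a 5′-hydroxyl. Since trimming can repeat, later peaks don't automatically earn their own oligos. Before ordering, I will check each corrected start against the EndoA motif, holding back doubtful ones for kinase-treated mapping.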